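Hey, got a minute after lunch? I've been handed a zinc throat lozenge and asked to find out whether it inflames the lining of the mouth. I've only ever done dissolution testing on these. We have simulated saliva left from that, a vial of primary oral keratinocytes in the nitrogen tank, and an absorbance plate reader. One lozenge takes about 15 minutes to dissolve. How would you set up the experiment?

Sure. I'd expose the keratinocytes for 15 minutes to mimic one lozenge, then measure viability and cytokines the next day. Leaving zinc on overnight would mostly measure unrealistic toxicity.

Grow the cells in serum-free keratinocyte medium to about 80% confluence in 96-well plates. Dissolve one lozenge in 15 mL of simulated saliva at 37°C, filter sterilise, and make six threefold dilutions in the same saliva. Use fresh saliva and check pH, osmolality and cloudiness, since phosphate precipitates zinc and filtering then removes it. If it clouds, use HEPES-buffered saline.

Dose triplicate wells, rinse twice and return them to medium for 24 hours. Collect the supernatant for IL-8 and IL-1 alpha ELISAs, then run MTT on the cells. Your reader handles all three.

Include medium alone, saliva alone and 10 ng/mL TNF-alpha as a positive control. Try the saliva first, neat and diluted in medium, because a day in even a salt-only recipe can sharply raise IL-8 in these cells while viability stays normal. Whether 15 minutes does so is uncertain. Use the highest percentage that leaves both cytokines near the medium control, constant across doses, or dissolve the lozenge in medium if none does. A matched zinc salt and a zinc-free placebo or matched sugar solution will separate zinc from osmotic effects.

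Repeat on three days, looking for cytokines above the saliva control where viability exceeds about 80%. Monolayers overstate irritation, so confirm any positive on reconstructed oral tissue before saying it inflames the mouth.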